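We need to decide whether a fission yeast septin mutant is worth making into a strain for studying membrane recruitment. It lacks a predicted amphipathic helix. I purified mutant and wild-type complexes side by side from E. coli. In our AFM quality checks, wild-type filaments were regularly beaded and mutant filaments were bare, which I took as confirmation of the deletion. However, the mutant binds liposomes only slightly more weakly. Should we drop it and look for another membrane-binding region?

Keep the mutant until you know how much lipid each preparation contains. The beads could be E. coli lipid held by the helix. Septins appear able to retain it through detergent lysis, concentrated salt and two affinity steps, and it would follow the spacing of its binding sites. Bare mutant filaments fit loss of either the helix or its cargo, so parallel purification does not guarantee comparable samples.

If wild-type sites are already occupied, its binding could look too weak and the mutant's defect too small. That effect is untested, but you can check it as follows.

1. Revisit the liposome-free images for beads that coalesce or form patches about 4–5 nm high. At 1.2 nm³ per kDa, a 2 kDa helix contributes only about 2.4 nm³, although the tip will broaden it.
2. Give priority to chloroform and methanol extracts of wild type, mutant and buffer alone. Have them analyzed by mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and residual detergent.
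3. Wash the organic phases to exclude nucleotide and determine their phosphorus. Include a lipid spike to correct for losses and standards to define the detection limit. Divide moles of phospholipid by moles of complex to obtain r.
4. If either carries lipid, wash both with CHAPS while immobilized, ahead of tag cleavage. Remove the CHAPS, then check r and complex integrity again.
5. Rescan the cleaned wild type. Beading that disappears and comes back with added lipid points strongly to cargo.
6. Repeat the liposome titrations once r is low and similar, ideally below the number of binding sites per complex. Include unstripped protein to see whether cleaning changes apparent affinity.

Base the strain decision on those curves. A clear defect supports going ahead. If the difference stays small with intact, lipid-poor complexes, looking for another binding region is justified.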